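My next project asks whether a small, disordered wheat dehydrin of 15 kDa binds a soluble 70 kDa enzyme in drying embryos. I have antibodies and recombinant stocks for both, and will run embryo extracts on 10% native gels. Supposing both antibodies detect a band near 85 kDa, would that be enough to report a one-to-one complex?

You would need more. On 10% native gels, purified human SDHAF4, another small disordered protein, forms an oligomer ladder and makes a 100 kDa complex run near 150 kDa. Results vary between labs, and whether your dehydrin behaves similarly needs checking. If it does, your band could contain unbound proteins.

Run a dehydrin dilution series, the enzyme and, if it forms, the verified complex beside your extract, blotting for both. For any membrane partner, match detergent and lipid too. Report binding only when co-immunoprecipitation agrees with the band positions.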